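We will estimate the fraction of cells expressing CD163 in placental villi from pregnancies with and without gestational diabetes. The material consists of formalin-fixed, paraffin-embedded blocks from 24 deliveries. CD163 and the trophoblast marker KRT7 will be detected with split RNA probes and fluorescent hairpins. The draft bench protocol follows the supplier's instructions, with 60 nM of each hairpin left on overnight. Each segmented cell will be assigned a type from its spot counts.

The pairing of 60 nM hairpins with overnight incubation needs attention. Under these conditions, hybridization chain reaction can generate signal unrelated to the target, raising the apparent CD163-positive fraction. A shorter incubation would sacrifice brightness needed against placental autofluorescence, so we will reduce concentration and retain 12 to 16 hours.

Our provisional condition is 6 nM, or 1 µL of each 3 µM hairpin per 500 µL. Its benefit is reported but unquantified. We will therefore first process serial sections at 6, 20 and 60 nM, with matching no-probe controls and one section lacking hairpins. The lowest concentration that maintains detection in recognizable Hofbauer cells and trophoblast will be fixed for both groups.

Autofluorescent cells, including erythrocytes, will be removed using an unstained channel. Spots will be assigned to expanded nuclear masks, with cutoffs placed at the upper tail of each marker's counts and reviewed against cell morphology. We will report positive fractions alongside no-probe call rates and CD163/KRT7 overlap, which should be rare. Counts will not be interpreted as transcript copy numbers.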